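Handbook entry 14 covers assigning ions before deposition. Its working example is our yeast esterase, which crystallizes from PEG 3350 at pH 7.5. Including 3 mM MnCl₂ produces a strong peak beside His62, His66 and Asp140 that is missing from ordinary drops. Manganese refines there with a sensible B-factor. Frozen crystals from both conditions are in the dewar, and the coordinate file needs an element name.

1. Record emission spectra from both conditions at 12 keV, because metals nobody added, especially tighter-binding zinc, may dominate the site.
2. Collect low-dose anomalous data at 6.50 and 6.60 keV to locate manganese. A jump here cannot exclude a mixture.
3. On that crystal, also collect at 9.60 and 9.70 keV for zinc, and across every other detected metal's edge, because each element needs its own test.
4. Compare f″(S) × site peak / mean sulfur peak, since noise varies between datasets. Use f″(S) = 0.8 near manganese's edge and 0.4 near zinc's.
5. Report every metal that jumps, keeping the assignment provisional if competitors remain untested.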